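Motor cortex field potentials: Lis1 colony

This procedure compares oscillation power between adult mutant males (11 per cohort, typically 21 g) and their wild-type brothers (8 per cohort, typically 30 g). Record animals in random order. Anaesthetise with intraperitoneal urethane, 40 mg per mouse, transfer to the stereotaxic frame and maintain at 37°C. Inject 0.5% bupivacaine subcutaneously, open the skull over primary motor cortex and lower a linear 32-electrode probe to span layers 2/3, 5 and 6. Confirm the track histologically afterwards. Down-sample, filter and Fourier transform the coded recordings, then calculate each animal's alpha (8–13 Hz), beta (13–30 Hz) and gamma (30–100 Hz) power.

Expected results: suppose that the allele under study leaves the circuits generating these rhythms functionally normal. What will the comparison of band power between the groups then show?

I'll start with what each step does besides its intended job. Warming, the frame and the probe treat both groups much alike, and histology will check the layers sampled. Bupivacaine can affect the brain if enough is absorbed, but a small scalp infiltration, kept within a weight-based limit, should contribute little.

Urethane, however, shapes the very rhythms being measured, and it is given per mouse. I calculate that 40 mg is about 1.33 g/kg for a 30 g wild type and 1.90 g/kg for a 21 g mutant. The first is an ordinary anaesthetic dose, while the second is 43% higher and heavy enough to risk respiratory depression and deaths. A few percent might disappear into individual variation, but this gap is wider than the usual working range of roughly 1.2 to 1.5 g/kg. Urethane lasts for hours, and because dose tracks genotype, random order and coding cannot remove the bias.

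I therefore expect the groups to differ even with normal circuits. The mutants should lie deeper, with more slow-wave activity and possibly burst suppression, most likely giving lower gamma and beta power. Alpha is less predictable, although it too should fall if suppression is marked. I would dose by weight, starting around 1.3 g/kg, titrate to matched breathing and reflexes, and compare epochs of similar cortical state. Data collected at 40 mg per mouse cannot separate a Lis1 effect from an anaesthetic one.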